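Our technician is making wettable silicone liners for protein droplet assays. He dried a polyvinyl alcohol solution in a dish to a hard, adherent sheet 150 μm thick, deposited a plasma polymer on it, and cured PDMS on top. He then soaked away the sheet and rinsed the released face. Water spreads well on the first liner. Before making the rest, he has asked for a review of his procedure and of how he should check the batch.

His procedure can go ahead with the sheet at its present thickness.

The depth of the underlying layer matters when a fragile plasma skin is formed on liquid PEG and must then carry cast silicone. That liquid needs to be about 20–30 μm deep. Above roughly 50 μm, the skin stays open or fails during casting, probably because its wrinkles cannot rest on the dish. Here the coating was deposited on a hard, dry sheet, which supports it everywhere. There is no liquid for it to sink into, so draining and weighing to reach a shallow layer would serve no purpose.

He should make and check the batch in the ordinary way.

1. Dry each sheet thoroughly, since leftover water escapes under vacuum and can alter the plasma.
2. Deposit the coating with the same settings and dish position as before, and inspect it for cracks or flaking.
3. Mix and degas the PDMS, pour it gently, and keep the curing schedule constant.
4. Dissolve the sheet and rinse the liner in several changes of clean water. Residual polyvinyl alcohol is itself wettable, so he should continue until further washing no longer changes the contact angle.
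5. Prepare a control cast on an uncoated sheet, and wash it identically.
6. Dry the pieces and measure water contact angles at several positions, using the same drop volume and reading time. Bare PDMS should read roughly 110–115°.
7. Report the average and spread for each liner, and recheck a spare after the intended storage period, because treated silicone can lose wettability with age.

If the washed liners wet evenly while the control beads water, he can reasonably credit the transferred coating and move on to trying them with his protein solutions.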